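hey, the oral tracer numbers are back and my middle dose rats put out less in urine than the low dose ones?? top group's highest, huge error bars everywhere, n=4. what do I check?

My bet is one or two rats with an incomplete urine collection or a short dose. With n=4, that's enough to flip two groups, so the dip may well be noise. Plot the individual animals as both amount and percent of dose, then check these in order:

1. Look for lost urine. Low volume together with low total creatinine suggests a missed collection. Add in the cage wash if you kept it, and next time rinse the funnels at each collection.

2. Check what each rat received. Look in the dosing notes for spills or reflux, and assay the leftover formulations. A uniformly low middle group suggests a preparation error, while scatter everywhere fits a settling suspension. Stir during dosing and weigh syringes before and after.

3. Recalculate from the raw data, checking IDs, dilutions, volumes and each group's specific activity or enrichment. If every group got the same label with different amounts of unlabeled compound, raw tracer signal shouldn't rise with dose.

4. Rerun a few high and low samples with a known spike. Poor recovery points to quenching for a radiolabel or matrix effects for MS, and dilution usually helps with either.

5. Consider variable absorption. Food in the stomach can delay it, and diarrhea can contaminate urine with unabsorbed tracer. Standardize fasting and dosing time, and collect for 48 to 72 hours if excretion is still going at 24.

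The best tiebreaker is a mass balance, if you kept feces and carcasses. Total recovery around 90% or better with low urine means the tracer went elsewhere or hasn't come out yet. Low total recovery points to dosing, collection or measurement, unless the label can be exhaled. Normal plasma levels would also argue against a short dose.

Only exclude a rat for a documented failure. If nothing turns up, show the individual points, call the low and middle groups unresolved, and repeat with six to eight per group if that difference matters.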